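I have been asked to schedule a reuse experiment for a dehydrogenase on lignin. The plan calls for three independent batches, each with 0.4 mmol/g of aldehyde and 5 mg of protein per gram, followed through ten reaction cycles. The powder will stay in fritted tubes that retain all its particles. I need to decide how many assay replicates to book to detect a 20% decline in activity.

Losing powder between cycles would be the obvious concern, but the frits take care of that.

What bothers me is that the design considers only the reactive groups, when most of what the enzyme meets will be the material beneath them. Broad surfaces offer so many weak contacts that they can bind without any help. I remember that some blotting membranes, meant to keep only RNA crosslinked to protein, also keep free RNA. Nobody knows why, but a sample without crosslinking reveals it.

My lignin could likewise fill up with enzyme regardless of its aldehydes. If that enzyme is mostly inactivated, I will be seeking a 20% fall in a signal barely above the blank. Replicates calculated from the amount bound would be far too few, and I might mistake an undetectable decline for stability.

So I need a pilot before booking anything. Low aldehyde density on lignin can sharply depress recovered activity, probably because backbone contact outweighs the harm of more attachment points. That rests on a single dehydrogenase, so I will compare 0.4 with 1.5 mmol/g at equal loading and contact time, expecting the latter to win. A borohydride-quenched portion will tell me whether enzyme sticks without aldehydes. I will take the carrier with the higher washed-solid activity and calculate replicates from its signal and scatter.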